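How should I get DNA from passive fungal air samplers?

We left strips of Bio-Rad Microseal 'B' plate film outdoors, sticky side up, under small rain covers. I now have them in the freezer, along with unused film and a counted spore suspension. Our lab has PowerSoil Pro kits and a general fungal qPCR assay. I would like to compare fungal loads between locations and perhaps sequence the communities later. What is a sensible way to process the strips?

Put the film itself in the bead tube and beat it with the spores still attached. You can expect about as much DNA as if you had pipetted those spores straight in.

Avoid soaking the strips in acetone or ethanol and extracting the dried residue, because that can cost you the entire qPCR signal. The reason is unsettled. Spores may stay stuck, residue may get lost, or dissolved glue may upset purification.

The adhesive must survive beating. Yours does, whereas carbon tape sheds clumps and can yield nothing.

1. Cut a 3 × 1 cm piece and fold it loosely, with only the edges touching, so the beads can reach the sticky face.
2. Put it in a PowerSoil Pro bead tube with 800 µL of lysis buffer.
3. Beat at 4.5 m/s for three 45-second cycles with 15-second pauses, then cool on ice. Repeat the whole set and cool again.
4. Complete the kit protocol and elute in about 36 µL.

Before using real samples, dry a tenfold series of your spores onto spare film overnight. Extract it beside identical aliquots without film, unused film and reagent blanks.

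Fit your qPCR standards to Cq = m × log10(copies) + b. Efficiency is 10^(−1/m) − 1, and total copies are 10^((Cq − b)/m) × elution volume / template volume. Divide film copies by no-film copies and look for a ratio near one. The lowest load that amplifies consistently is your detection limit. Do run this check, since the evidence for the method is thin and covers few species.

Finally, extract several pieces per strip, because spores can land unevenly. For your next deployment, choose the exposure time by collecting pilot strips weekly. Four weeks is a reasonable starting point for outdoor metabarcoding.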